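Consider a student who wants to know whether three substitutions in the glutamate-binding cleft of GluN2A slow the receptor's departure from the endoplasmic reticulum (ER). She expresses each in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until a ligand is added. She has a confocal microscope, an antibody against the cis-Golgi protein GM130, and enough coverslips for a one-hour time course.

She should measure surface delivery 60 minutes after release. Unlike GluN1/GluN3A, wild-type GluN1/GluN2A reaches the surface without detectably accumulating in the GM130-positive Golgi, so normal and retained receptors can both give flat colocalization curves.

Stain fixed, unpermeabilized cells with anti-mNeonGreen and a spectrally distinct secondary antibody. Divide each cell's background-subtracted surface signal by its native mNeonGreen fluorescence, then normalize to released wild type. Include untreated cells for every variant.

Because findings differ between laboratories, first check both readouts in a wild-type time course.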